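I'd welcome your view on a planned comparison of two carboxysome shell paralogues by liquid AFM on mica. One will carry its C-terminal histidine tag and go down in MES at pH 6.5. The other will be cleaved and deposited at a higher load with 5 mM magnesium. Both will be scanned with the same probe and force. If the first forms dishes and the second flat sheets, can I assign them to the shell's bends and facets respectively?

A referee's first thought would be unequal pressure from the tip, which your shared probe and force take care of.

Your samples do differ in their attachment, though, and attachment can decide the shape of a fragile assembly. One that hangs from flexible connections has room to warp, whereas one gripped over its whole face may be drawn flat. A difference in mounting can thus pass for a difference between molecules.

Your first paralogue will probably ride just above the mica on its tags, while the second sits directly on it. A single shell protein can give both of your predicted appearances under those two treatments. You might therefore assign the second to the facets when it curves just as readily as the first.

Keep the tag on both, with identical linkers, and check that it emerges from the same face of each hexamer. Deposit 50–100 ng of each in your pH 6.5 MES, where the histidines gain enough charge to bind, and omit the magnesium. If either is reluctant, try pH 6.0 or slightly more protein. Confirm that both layers stand somewhat taller than their structural thickness, then compare isolated islands. Should one still be flat, you can report different bending tendencies under matched tethering, though assigning positions in the shell would take evidence from shells themselves.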